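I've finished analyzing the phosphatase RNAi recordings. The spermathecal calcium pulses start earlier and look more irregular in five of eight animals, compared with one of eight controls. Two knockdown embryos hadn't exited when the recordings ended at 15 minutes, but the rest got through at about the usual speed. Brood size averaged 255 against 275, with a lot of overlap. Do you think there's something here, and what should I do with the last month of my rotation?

There may well be a calcium phenotype, and it's worth the month, but it isn't established yet. Five of eight against one of eight gives a two-sided Fisher's p of about 0.12, and irregularity is easy to see when you know which animal is which. I wouldn't claim a transit or fertility defect from two unfinished transits and overlapping broods. Calcium signaling can change while embryos still get through, so those results don't count against it.

I'd spend the month on one solid repeat of the imaging. Take the first few days to turn your impressions into two numbers, such as time from oocyte entry to the first pulse and the coefficient of variation of the intervals between pulses. Fix the peak threshold and exclusion rules, then rescore the existing movies with the filenames coded. Meanwhile, sequence the RNAi clone and start staggered plates so you aren't waiting for worms.

In weeks two and three, aim for about 20 new animals per condition across at least three independent RNAi batches, alternating knockdown and vector within each session. Record the first ovulation in each, keeping mounting, temperature and illumination the same. Continue until exit or 30 minutes after entry, which will help separate slow transits from trapping. Keep any that haven't exited in the analysis as longer than the cutoff, since dropping them would hide the strongest cases. Treat each animal as one data point, and analyze the new set separately from the pilot that suggested the idea.

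Skip further brood counts. If the lab already has a nonoverlapping clone, or a mutant carrying the calcium reporter, that's the best addition because it tests specificity, but there isn't time to build and characterize new strains.

Save the last week for analysis and a handover with every trace, your script and the protocol. If the difference holds, you can say the knockdown alters calcium timing, and if it disappears, you've given the lab a useful answer about this RNAi.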